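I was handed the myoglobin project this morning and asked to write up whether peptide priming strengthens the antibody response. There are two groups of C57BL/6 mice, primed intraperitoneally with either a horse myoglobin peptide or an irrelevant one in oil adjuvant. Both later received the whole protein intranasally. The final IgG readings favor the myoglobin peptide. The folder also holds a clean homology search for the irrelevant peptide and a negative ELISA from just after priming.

Before drafting anything, I need to know which group moved. Every mouse got a peptide, so I can't tell. Irrelevant peptides can lower subsequent titers around threefold, which would produce this same picture. The search and early ELISA don't reassure me, since responses to a control may surface only after the protein doses. The effect is sparsely documented, so I can't assume it happened here either.

For now I'll write only that the groups differ. Then I'll request a repeat with both peptides and a concurrent adjuvant-only arm, plus buffer to show what the oil does. Everyone gets the same protein course.

I'll fit an ANOVA to log10 titers and take Tukey intervals for the pairwise differences. To write "enhanced," I need the myoglobin peptide above both the irrelevant peptide and adjuvant alone. If it tracks adjuvant alone and the irrelevant group falls below, I'll write "suppressed by the control." Broad intervals will mean I still don't know.

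I'll also save terminal sera and spleens to test reactivity to the control and compare myoglobin-specific cytokines against the adjuvant-only mice.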